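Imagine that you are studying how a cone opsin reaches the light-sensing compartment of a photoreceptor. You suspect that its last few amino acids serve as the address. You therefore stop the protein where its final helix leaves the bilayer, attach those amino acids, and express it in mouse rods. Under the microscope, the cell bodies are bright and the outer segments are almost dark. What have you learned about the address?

You have learned very little so far, because the protein must leave the endoplasmic reticulum before it can be delivered anywhere. Recall the positive-inside rule: basic residues on the cytoplasmic side help a helix sit correctly. Your tidy cut may have discarded them.

Find the first native lysine or arginine beyond the helix. If it is missing, draw a two-by-two table, with that residue absent or present across the top and the address absent or present down the side. Build all four proteins. If only the one with both escapes, the junction was probably masking the address. A neutral replacement then tells you whether charge or distance mattered.

For each cell, divide outer segment signal by whole-cell signal after subtracting background, and average by mouse. Be careful with success, though. In normal rods, roughly half of an untargeted membrane protein can reach the outer segment anyway, so include that reference before claiming specific targeting. And since the anchoring explanation is inferred from one receptor, let your table decide whether it fits this opsin.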